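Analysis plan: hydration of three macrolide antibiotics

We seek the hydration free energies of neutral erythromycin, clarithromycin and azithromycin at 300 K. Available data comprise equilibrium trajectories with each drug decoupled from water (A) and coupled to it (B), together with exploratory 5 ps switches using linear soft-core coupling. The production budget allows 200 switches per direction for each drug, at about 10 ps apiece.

Simply scaling up the exploratory runs could misorder these drugs. Water caught within such large solutes escapes late, inflating insertion work and leaving the estimate dependent on rare trajectories.

Production will instead layer enveloping distribution sampling over the existing soft-core terms, with β = 1/kT:

U = −(sβ)⁻¹ ln[(1−λ)exp(−sβU_A) + λexp(−sβ(U_B−E))].

For each drug, we will calculate both end states' mean μ and standard deviation σ of ΔU = U_B − U_A, verifying that singular overlaps do not dominate. The central requirements are an advancing target, E = (1−λ)μ_A + λμ_B, and a negative s = αkT/(|μ_A−μ_B| + 2σ_A + 2σ_B). Retained water then raises the coupling and speeds its own removal. Pilots will refine α from −10.

We will change λ linearly in each direction, accumulate work including the offset term, and add E(1) to the A-to-B Bennett result.

Because the benefit is established for only one force field, acceptance requires lower mean round-trip work than equally long linear switches. Where forward and sign-reversed backward work scarcely overlap, we will extend the switching time.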